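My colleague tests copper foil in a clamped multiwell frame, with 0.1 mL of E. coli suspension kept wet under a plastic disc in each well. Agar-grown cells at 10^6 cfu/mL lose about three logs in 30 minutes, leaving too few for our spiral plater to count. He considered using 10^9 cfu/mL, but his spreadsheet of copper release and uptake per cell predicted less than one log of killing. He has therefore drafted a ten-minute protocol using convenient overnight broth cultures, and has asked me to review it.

I would restore the agar cultures and the 30 minutes, and raise the density. His draft alters the two things that most affect the answer: liquid-grown cells are harder to kill, and a shorter exposure kills fewer.

The spreadsheet treats the foil as a fixed dose of copper, which can understate killing by two logs or more. In a wet film on the metal, the log reduction of E. coli can remain about level from 10^5 to 10^9 cfu/mL. Continuing ion release and contact killing may explain this, though that is untested.

I recommend the following procedure.

1. Harvest from agar in the same way each time, and make every suspension in 1/500 nutrient broth.

2. Include inert-bottomed wells incubated equally long, and calculate R = log10(control count / copper count).

3. Predict survivors as density × film volume × 10^(−R). At R = 3, his wells now yield about 100, whereas 10^9 cfu/mL should yield 100,000.

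4. Verify this in the frame, because the supporting evidence is limited and other laboratories' findings are mixed. Run 10^6, 10^7 and 10^9 cfu/mL together from at least three independent cultures, filtering the whole recovery for sparse samples. Regress R on log10 density and see whether the slope's confidence interval excludes a change he cares about. Wells without survivors give only lower bounds on R. His old runs are no substitute, as R can drift by about a log between experiments.

5. If he wants a different R, run a time course on fresh, identically handled foil.

6. Show that recovery stops the killing by comparing a small inoculum's survival in saline, fresh recovery medium and medium pre-incubated with copper. Full-strength nutrient broth is a sensible candidate.

His report should list both the frame and the raised inoculum as departures from ISO 22196.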